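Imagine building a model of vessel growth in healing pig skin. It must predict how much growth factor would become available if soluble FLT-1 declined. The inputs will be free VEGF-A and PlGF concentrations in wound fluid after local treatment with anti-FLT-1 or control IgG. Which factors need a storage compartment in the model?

Start with how a reading arises. Let B be the bound pool, d the fraction the antibody releases, and s the fraction of released ligand remaining at sampling. If production is unchanged, the rise in free ligand is approximately

ΔF = B × d × s.

Dropping a compartment because ΔF is zero assumes that d and s are substantial. Yet d cannot be borrowed from another ligand. On mouse FLT-1-Fc plates, AF471 lowers preloaded VEGF-A signal without lowering PlGF-2 signal, although whether that PlGF-2 is receptor-bound remains open. Pig proteins need checking too.

Preload receptor-Fc and identically blocked Fc-only wells with each ligand at 2 ng/ml for two hours at room temperature. Maintain the ligand through six hours with antibody or IgG at wound-level doses, then wash and read in the linear range. Sticking contributes to both well types, so define R as receptor-Fc signal minus Fc-only signal. Provided R(IgG) is clearly positive,

d ≈ 1 − R(antibody)/R(IgG).

This is only a guide to native complexes. With high d, a rise supports a compartment, and a measurable flat level suggests little storage or fast clearance. With d near zero, B is unconstrained. In that case, keep the compartment provisionally and try to size it by measuring complexes or depleting the receptor.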